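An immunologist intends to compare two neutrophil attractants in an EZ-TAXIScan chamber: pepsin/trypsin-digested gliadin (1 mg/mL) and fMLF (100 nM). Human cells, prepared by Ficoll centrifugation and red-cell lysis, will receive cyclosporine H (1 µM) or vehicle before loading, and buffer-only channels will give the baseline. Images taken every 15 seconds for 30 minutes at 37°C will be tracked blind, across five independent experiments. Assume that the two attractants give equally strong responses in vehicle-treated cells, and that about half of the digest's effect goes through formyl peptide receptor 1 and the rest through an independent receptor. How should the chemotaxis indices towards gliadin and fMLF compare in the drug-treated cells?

If I follow one neutrophil through this, it is spun, briefly stressed during red-cell lysis, and then exposed to cyclosporine H. Vehicle cells share the preparation and respond well, so my first question is whether the drug leaves it fit to crawl. General impairment would lower both responses and could pass for receptor blockade. But cyclosporine H is a fairly selective formyl peptide receptor 1 antagonist that lacks cyclosporine A's strong action on cyclophilin and calcineurin, and 1 µM is an ordinary working concentration. To erase the difference between attractants, it would have to nearly immobilise the cell, which is implausible at this dose. Continued migration towards the digest would itself show that the motility machinery works.

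Next the cell enters the chamber, and I wonder whether it stays blocked. The antagonism is reversible, so drug-free buffer could allow some recovery over 30 minutes. Keeping 1 µM in the chamber buffer is a sensible way to hold exposure steady. Still, this lipophilic drug should partly travel with the cells, and they start at the dilute end of the gradient, meeting well under 100 nM fMLF. Partial recovery would narrow the gap, but closing it would take almost complete loss of blockade.

Finally the gradient arrives. With fMLF, the cell has lost its main sensor, and these concentrations are too low for formyl peptide receptor 2 to substitute effectively. With the digest, it still has an independent receptor telling it which way to go.

I therefore expect the drug-treated cells to show a clearly higher chemotaxis index towards gliadin than towards fMLF. The fMLF index should fall to near the buffer baseline, while the gliadin index should retain roughly half of its vehicle-treated rise above baseline. That fraction is approximate, because receptor contributions need not add linearly.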